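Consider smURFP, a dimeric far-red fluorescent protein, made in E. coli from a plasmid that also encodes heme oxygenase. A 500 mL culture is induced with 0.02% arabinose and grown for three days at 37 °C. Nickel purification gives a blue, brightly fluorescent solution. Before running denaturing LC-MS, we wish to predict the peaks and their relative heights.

The arabinose concentration is the telling detail. Induction this strong probably makes protein faster than cells supply biliverdin. Predict a dominant unmodified (apo) peak and a loaded (holo) peak about 583 Da heavier and roughly a quarter as tall. The often quoted one chromophore per dimer would imply equal peaks, but loading varies with expression, and both sites can fill. Expect mostly holo chains with tenfold less arabinose, and near saturation if that material is then incubated with excess biliverdin. These expectations rest on limited evidence, so calculate holo/(apo + holo) for each preparation.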